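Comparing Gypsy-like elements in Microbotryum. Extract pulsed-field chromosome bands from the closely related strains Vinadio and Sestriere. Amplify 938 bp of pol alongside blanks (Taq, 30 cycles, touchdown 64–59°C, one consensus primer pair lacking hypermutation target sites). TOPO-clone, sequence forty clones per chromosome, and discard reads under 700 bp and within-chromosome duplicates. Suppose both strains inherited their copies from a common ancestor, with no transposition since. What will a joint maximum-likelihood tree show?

Let's follow one pol copy. It sits at its ancestral locus as the strains split, then each descendant collects a few mutations, perhaps including hypermutation. Its closest relative should still be its counterpart in the other strain. We embed it in agarose, run it through a gel and extract it, and its sequence stays essentially intact.

Next it competes for primers. Could we recover a family from only one strain and mistake that for an expansion? That would need a large, strain-specific difference in amplification. But both counterparts meet the same primers and cycling, and the primers avoid hypermutation targets, so any bias should be largely shared. Forty clones per chromosome will miss some partners, but will hardly hide an abundant family.

During thirty cycles, Taq gives our copy roughly one or two errors per clone. Those variants can survive duplicate removal and form tiny same-strain tufts. They are too slight, though, to erase older differences between copies.

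So we expect Vinadio and Sestriere sequences to be intermingled across the tree, often as cross-strain pairs or small mixed clusters, with deeper branches reflecting ancestral transposition. We may see unpaired tips and shallow tufts, but no large strain-specific clades.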